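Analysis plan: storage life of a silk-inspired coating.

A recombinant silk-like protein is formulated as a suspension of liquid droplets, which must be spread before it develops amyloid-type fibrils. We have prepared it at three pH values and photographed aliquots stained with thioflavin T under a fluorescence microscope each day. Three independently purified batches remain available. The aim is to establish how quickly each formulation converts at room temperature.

The customary endpoint would be the day droplets brighten or lose their roundness, but that day may never come even though fibrils form. Fresh droplets can already stain, probably because their viscous interior hinders dye rotation. Unchanged brightness has thin documentation across proteins, so we will compare our photographs with bulk kinetics to learn how this material behaves.

The primary endpoint will be the half-time of total sample fluorescence. Newly mixed formulations containing 20 µM thioflavin T will be held in a sealed, thermostatted plate and measured at 15-minute intervals (excitation 440 nm, emission 485 nm). After subtracting pH-matched blanks, we will locate the time at which each rising trace lies midway between its fresh value and its plateau. Each batch will be reported individually. This midpoint describes the signal and does not establish that half the protein has converted.

A formulation will count as converted when a sustained rise coincides with new, unbranched fibrils in negative-stain electron microscopy. Droplet brightening will not be required, even as a supporting criterion. Dye-free aliquots will also be examined for fibrils.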